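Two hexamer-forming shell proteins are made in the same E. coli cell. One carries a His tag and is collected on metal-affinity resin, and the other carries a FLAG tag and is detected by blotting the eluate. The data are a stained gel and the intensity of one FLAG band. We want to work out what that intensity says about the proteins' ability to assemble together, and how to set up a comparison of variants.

A partner molecule is counted only if it joins the bait, stays soluble, is captured and retains a detectable tag. As rough bookkeeping:

signal ∝ bait recovered × partner per bait × fraction of partner detectable.

Only the middle term describes mixing, yet tag placement can alter all three. A weak band from one default design therefore cannot demonstrate weak association. If the first term is zero, the blot says nothing about the second.

The procedure follows from this.

1. Expression of single subunits reveals clipping and insolubility, but cannot predict rescue by a partner. We must therefore co-express all four combinations of N-terminal and C-terminal tags.
2. Intensity needs a reference, so we also co-express His-tagged and FLAG-tagged bait.
3. Mutants need room to lose signal, so we choose the parent with intact, abundant bait and the strongest partner band.

For Synechocystis, this means N-terminal His on CcmK4 and C-terminal FLAG on CcmK3, which avoids both the apparent proteolysis of C-terminally tagged CcmK4 and the weaker same-end signal. That weakening is unquantified and unexplained, so other pairs need their own screen.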